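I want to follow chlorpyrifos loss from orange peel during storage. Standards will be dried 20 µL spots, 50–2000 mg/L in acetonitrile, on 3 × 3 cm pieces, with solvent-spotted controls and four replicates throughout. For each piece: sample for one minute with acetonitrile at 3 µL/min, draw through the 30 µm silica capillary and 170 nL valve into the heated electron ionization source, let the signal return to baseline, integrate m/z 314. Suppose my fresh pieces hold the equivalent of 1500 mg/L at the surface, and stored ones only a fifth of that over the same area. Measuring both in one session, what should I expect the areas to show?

The m/z 314 signal reports the fragment formed when chlorpyrifos loses chlorine, so its area follows the amount extracted. Without chromatography, peel waxes or flavonoids could contribute at the same mass. Background equal to the stored signal would compress a fivefold difference to threefold. However, the deposits correspond to 30 and 6 µg, substantial amounts for electron ionization, so minor peel fragments are unlikely to compete. The solvent-spotted controls show directly what appears without pesticide, and gas-phase electron ionization suffers little matrix suppression.

Saturation could also compress the difference. Yet even all 30 µg dissolving in the 3 µL of solvent would give only 10 g/L, far below the solubility of chlorpyrifos in acetonitrile. Partial extraction should remove a similar fraction from equal areas, and both levels lie within standards measured identically, which would expose any detector curvature. Returning to baseline limits carryover.

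The stored pieces should therefore give roughly one fifth of the fresh pieces' blank-corrected area, reading near 300 and 1500 mg/L on the calibration, with some scatter from spot sampling. That difference represents loss of extractable surface residue, whether through evaporation, degradation or movement deeper into the peel.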